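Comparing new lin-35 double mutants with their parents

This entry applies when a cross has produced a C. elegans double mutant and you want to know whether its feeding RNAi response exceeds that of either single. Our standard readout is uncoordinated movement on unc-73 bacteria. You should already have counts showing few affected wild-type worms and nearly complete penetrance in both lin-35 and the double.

1. Equalize RNAi and vector culture densities, so that volume reflects dose.
2. Seed 100%, 85%, 75%, 67% and 50% RNAi mixtures. Nearly full penetrance can collapse before the first halving, so serial twofold steps may miss the window.
3. Score lin-35 first, because this range has little evidence behind it. Dilute further only if penetrance stays high.
4. Select the strongest mixture giving about 5–20% affected worms, which leaves ample room for enhancement.
5. Score the double and both parents on one batch, with vector controls, because small dose differences matter.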